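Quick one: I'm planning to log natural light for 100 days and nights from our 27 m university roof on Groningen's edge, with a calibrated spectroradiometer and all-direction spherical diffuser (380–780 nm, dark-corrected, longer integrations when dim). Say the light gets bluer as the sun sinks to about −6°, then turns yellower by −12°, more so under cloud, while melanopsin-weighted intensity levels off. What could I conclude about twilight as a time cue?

Natural twilight fades steeply while urban skyglow stays comparatively steady. Rough clear-sky illuminances are 500 lux at sunset, 3 lux at −6°, 0.01 lux at −12° and 0.001 lux on a moonless night. Artificial light at a city's edge plausibly supplies 0.01–0.1 lux, rising to several tenths under cloud, and a rooftop sphere also collects light directly from lamps. It is therefore minor at −6° but probably takes over somewhere around −8° to −11°.

Cloud dims natural twilight while reflecting city light downward, so stronger yellowing under cloud points to sodium or warm LED lighting. Moonlight could also yellow the spectrum and create a plateau, but cloud would weaken that effect. A detector floor could flatten intensity, but would not readily explain cloud-enhanced yellowing.

The blue shift down to about −6° is credible as natural twilight, largely from ozone absorption, and supports colour as a potential time cue over that range. The later yellowing and plateau most likely reflect light pollution masking twilight, whose intensity would otherwise keep falling. Checking for sodium emission near 589 nm or an LED peak near 450 nm would confirm this. Conclusions about natural deeper twilight need moonless measurements at a dark site.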